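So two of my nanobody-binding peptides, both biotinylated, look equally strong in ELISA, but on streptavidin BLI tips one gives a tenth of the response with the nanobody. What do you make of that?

Most likely the two peptides have quite different affinities, and the ELISA is hiding it. Long incubations, signal amplification and any avidity from the detection antibody can make a weak binder look as good as a strong one, especially at a single saturating concentration. BLI with a monomeric nanobody reports occupancy much more directly.

Before settling on that, compare the loading steps, because the next possibility is that less of one peptide reached the tip. Free biotin left from synthesis, poor solubility or a wrong stock concentration could each do this. Peptides give small loading shifts, but similar lengths should give similar signals. If one is low, check its concentration, desalt or repurify it, and load fresh tips.

The third possibility is that the epitope sits too close to the biotin and streptavidin obstructs it. This is more plausible if your ELISA used directly coated peptide or immobilised nanobody, and unlikely if it used streptavidin plates. The fix is a longer PEG spacer or biotin at the other end.

For the next run, load both peptides to the same modest level, starting around 50 nM, and titrate nanobody in threefold steps from about 10 nM to 10 µM. Use buffer with 0.1% BSA and 0.02% Tween-20, and subtract a peptide-free reference tip at each concentration. If the poor peptide climbs towards the same plateau but needs more nanobody, it has lower affinity. If it saturates over the same range at a much lower plateau, the problem is loading or access. Your existing traces may already tell you, since a square-shaped response that drops straight back in buffer suggests weak binding.

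If it remains ambiguous, preincubate a low, fixed concentration of nanobody with dilutions of each peptide without biotin, then measure the remaining binding to the good peptide by ELISA or BLI. That ranks them in solution, and I would trust it over either surface result.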